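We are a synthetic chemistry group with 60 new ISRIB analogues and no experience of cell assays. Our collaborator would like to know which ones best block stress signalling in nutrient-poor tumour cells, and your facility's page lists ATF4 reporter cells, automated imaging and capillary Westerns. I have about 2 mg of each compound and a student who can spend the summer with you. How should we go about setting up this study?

I'd rank all 60 in the ATF4 reporter cells, then confirm the best in your collaborator's tumour line. Two milligrams is ample.

1. Prepare 10 mM DMSO stocks, checking purity and solubility, and freeze aliquots.
2. Ask your collaborator which nutrient shortage matters. Otherwise, start with glutamine withdrawal and dialysed serum.
3. Allow three weeks for us to train your student and establish reproducible induction, starting at 6 hours. Compare ISRIB's effect by reporter and Western in your chosen medium, since under cysteine/methionine starvation, at least, a weakly induced reporter can return to baseline while ATF4 protein only partly falls.
4. Screen at 30 nM and 1 µM in triplicate, with fed, starved and ISRIB controls, all at 0.1% DMSO.
5. Run eight-point curves on the best dozen, checking viability and a constitutive reporter to exclude false hits.
6. Confirm five by imaging or capillary Western for endogenous ATF4, and base the final ranking on that.

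If ISRIB itself barely works, try milder starvation, since strong stress overwhelms this class.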